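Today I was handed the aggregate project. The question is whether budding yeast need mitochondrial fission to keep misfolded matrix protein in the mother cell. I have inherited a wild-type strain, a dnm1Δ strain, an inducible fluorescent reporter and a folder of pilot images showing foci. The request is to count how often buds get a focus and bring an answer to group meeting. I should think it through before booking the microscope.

What else changes when Dnm1 goes? Fusion carries on, so I get nets, and nets concentrate aggregates. Good retention in that strain could therefore conceal the very defect I want to detect. I cannot divide the problem away by volume when the foci are so unevenly placed.

So my real test has to be dnm1Δ fzo1Δ, which keeps its tubules. I also want dnm1Δ mgm1Δ, because its presumably broken-up matrix should suppress whatever clustering remains. I will derive both from dnm1Δ to preserve mitochondrial DNA, then add the reporter. The parent stays as my morphology control.

First I will confirm tubules and no fission with ten-second frames. Then I will induce for 90 minutes and track focus number, spread and location for at least another 90. I need bud scores from 150–300 cells per strain, also sorted by starting count.

Slower gathering plus more transmission than wild type would let me claim a role for remodeling, though not fission alone. I must also mention Mgm1's cristae function, and that I have tested only one reporter and background.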